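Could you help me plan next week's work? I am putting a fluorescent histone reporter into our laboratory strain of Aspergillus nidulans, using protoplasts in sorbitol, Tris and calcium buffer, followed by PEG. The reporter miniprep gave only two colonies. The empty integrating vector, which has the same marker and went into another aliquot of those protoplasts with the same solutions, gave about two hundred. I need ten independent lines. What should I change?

Keep your solutions and start with the reporter DNA.

When a fungus has no working protocol and every plasmid gives almost nothing, the sugar in the buffer and PEG solution can be responsible, even if protoplasts regenerate well on it. That calls for crossing mannitol, sorbitol and sucrose with several PEG concentrations. Your empty vector, however, gave two hundred colonies with the same cells and solutions. Sorbitol clearly supports transformation in this strain, so ordinary construct troubleshooting is the right course.

First, run the miniprep on a gel and measure it with a DNA-specific dye, since leftover RNA inflates absorbance readings. Next, check by digestion or sequencing that the marker and insert are intact. Then make a clean preparation and repeat the transformation beside the empty vector, using equal molar amounts and a control without DNA.

If sound DNA still gives few colonies, consider whether the fusion harms the cells, and try a weaker promoter. Purify your lines and confirm them by PCR and fluorescence against the parent.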